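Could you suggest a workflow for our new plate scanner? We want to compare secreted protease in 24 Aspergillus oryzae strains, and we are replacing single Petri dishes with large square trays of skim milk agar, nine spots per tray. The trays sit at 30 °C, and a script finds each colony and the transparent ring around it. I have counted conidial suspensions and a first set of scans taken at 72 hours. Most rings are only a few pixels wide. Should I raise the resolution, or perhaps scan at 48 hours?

The ring in each scan lies between two moving fronts, the edge of protein digestion and the edge of the mycelium. A. oryzae spreads fast enough to cover agar as it clears, so a good secretor can show almost no ring. Higher resolution cannot recover that margin, and at 48 hours there may be too little enzyme. What you need is a cold hold, which stops the colony while secreted protease keeps diffusing and slowly digesting.

1. Pour level trays of equal depth with the same nitrogen source. Leave out nitrate, which can suppress a weak producer's halo.
2. Spot about 1,000 conidia per position, replicating each strain across trays.
3. Grow for 3 days at 30 °C, then mark the colony edges and scan.
4. **Hold every tray at 4 °C for 7 days**, bagged against drying. This is when the rings can emerge.
5. Scan on day 10. Have the script report colony diameter C, outer clearing diameter H, and halo width, (H − C)/2. If you switch to casein agar, flood it with 0.4 M trichloroacetic acid just before measuring to precipitate undigested protein and end the assay.

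Run a pilot tray first, scanning it during the cold week. Colonies should stay at their marks, a known producer should clear beyond its edge, and uninoculated agar should remain opaque. Any strain that keeps spreading is unsuitable. If neighbors leave too little free agar, shorten the warm phase, then use one schedule throughout, because halo size depends on development time.

These timings rest on limited evidence, and their ability to resolve small differences is untested, however precise the scanner. The cold may also favor enzymes that diffuse easily or work well at 4 °C. Confirm important differences, including apparent negatives, in culture supernatants at your working pH and temperature.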